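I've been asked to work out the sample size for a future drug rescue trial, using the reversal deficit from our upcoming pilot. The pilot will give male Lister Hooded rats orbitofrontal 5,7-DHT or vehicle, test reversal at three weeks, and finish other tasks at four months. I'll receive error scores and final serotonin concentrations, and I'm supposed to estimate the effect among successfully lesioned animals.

My effect size depends on whom I count as lesioned. By four months, serotonin can look normal even in rats that were impaired, although it is largely gone at three weeks. Filtering on final concentrations could discard valid animals and distort my calculation.

Before surgery, I'll request five extra lesioned rats and five extra shams from the same batch, treated alike and randomly chosen for orbitofrontal assays when reversal starts. Weak depletion then means fixing the procedure first. Given strong depletion, I'll size the trial without excluding anyone for normal terminal serotonin.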